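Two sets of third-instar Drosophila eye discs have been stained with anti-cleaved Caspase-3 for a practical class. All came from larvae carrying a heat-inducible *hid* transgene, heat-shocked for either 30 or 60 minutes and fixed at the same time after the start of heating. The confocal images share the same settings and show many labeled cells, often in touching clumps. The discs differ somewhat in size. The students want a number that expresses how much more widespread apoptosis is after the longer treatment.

Use the Caspase-3-positive fraction of the eye field, and compare it between treatments. This follows from how the images arise.

Hid activates caspases, and the antibody marks cells with that activity. Suppose N cells are dying, a fraction p of them stain, and each covers about a pixels. Ignoring overlap, the labeled area is L = p × N × a. Dividing by the field's area A adjusts for disc size and avoids having to separate clumps:

F = L/A = p × a × (N/A).

Thus F tracks the density of dying cells when p is substantial and similar between groups. In normal, unstressed discs, p may be very small. Baseline work therefore needs a check with anti-cleaved Dcp-1 in one's own controls, though its advantage varies between laboratories. These larvae all had *hid* induced, producing the strong death that Caspase-3 readily labels, so that concern does not apply.

Outline each field on a maximum projection, apply a common threshold and calculate F. Report the difference between group means as a difference in labeled area.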